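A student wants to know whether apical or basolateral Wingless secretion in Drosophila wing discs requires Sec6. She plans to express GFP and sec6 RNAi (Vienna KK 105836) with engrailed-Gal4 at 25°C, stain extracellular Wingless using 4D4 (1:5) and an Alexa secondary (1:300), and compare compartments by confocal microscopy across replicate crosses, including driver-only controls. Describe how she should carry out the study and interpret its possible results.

I first ask what the hairpin does besides depleting Sec6. It could silence a similar transcript, although that transcript would also have to affect Wingless, which seems less likely than an exocyst subunit affecting secretion. Some KK stocks also carry an insertion at 40D that lets Gal4 drive tiptop and disturb wing growth. Driver-only flies cover neither possibility, so I would check the insertion by PCR and confirm with a non-overlapping hairpin. GFP and Gal4 themselves are covered if the controls express both.

Next I think about the liquids and surfaces. Warm antibody solution permits endocytosis, while detergent, or even fixation before the primary, exposes the large intracellular pool. The peripodial layer restricts apical antibody access, and a coverslip can squash the two surfaces together. These effects could be large, but they mostly act on both compartments, and cold staining and spacers deal with them. Sec6 loss itself could loosen junctions or kill cells, changing access only posteriorly. That would need appreciable tissue damage, which junctional and cleaved Dcp-1 staining should reveal.

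I would have her incubate live third-instar discs in 4D4 at 1:5 on ice for 30 to 60 minutes, wash cold, fix, and then add the secondary. She should collect unsaturated z-stacks, locate the surfaces with a junctional marker, and calculate posterior-to-anterior ratios separately for apical and basolateral signal against driver-only ratios. Sibling discs should be stained for total Wingless and checked for wg transcription.

With that, I think the plan is sound. Reduced apical signal with preserved basolateral signal and intracellular accumulation indicates a Sec6 requirement for apical secretion, and the converse indicates a basolateral requirement. Loss at both surfaces suggests a shared or upstream step. Loss without accumulation points towards reduced production or surface retention, while no change is informative only if knockdown is verified.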